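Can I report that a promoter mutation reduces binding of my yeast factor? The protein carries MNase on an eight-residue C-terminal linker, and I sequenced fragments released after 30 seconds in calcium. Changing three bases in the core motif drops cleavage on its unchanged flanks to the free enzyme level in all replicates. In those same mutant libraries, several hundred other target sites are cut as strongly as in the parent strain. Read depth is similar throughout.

Blaming the short linker would throw away a sound result. That worry applies when a fusion cuts poorly or nowhere, possibly because its terminus holds the nuclease too far from DNA. Yours cuts hundreds of targets in the very same libraries, and it cut this promoter before mutation, so it plainly has enough reach. Compare the normalised, background-subtracted signal between parent and mutant as usual, and report that the motif is needed for detectable binding there. You have no reason to rebuild the strain.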